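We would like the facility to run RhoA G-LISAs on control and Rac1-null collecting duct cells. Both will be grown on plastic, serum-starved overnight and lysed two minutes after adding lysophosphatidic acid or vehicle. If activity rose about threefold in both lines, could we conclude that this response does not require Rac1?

Similar averages sometimes conceal a difference in a subgroup, much as a gene regulator active in one cell type vanishes from an analysis of whole-tissue DNA regions. Your line offers an example: its excess RhoA activity before mitosis is swamped by other phases unless G2 cells are assayed separately.

For that to matter, however, the effect under study must belong to a small slice of the cycle. You are measuring a two-minute receptor response in starved cells, with no question about division, and ordinary lysates suit that purpose. A reproducible rise in the null cells would show that the response can occur without Rac1. Please send unsynchronized, snap-frozen lysates at equal protein concentration from three independent experiments.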